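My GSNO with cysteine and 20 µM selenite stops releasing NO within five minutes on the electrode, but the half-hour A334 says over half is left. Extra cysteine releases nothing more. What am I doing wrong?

Your electrode is probably right, and you are reading A334 too late. With cysteine and this much selenite, GSNO can be gone within five minutes. Secondary products, possibly colloidal selenium, then raise A334 to a plateau that resembles leftover GSNO. That would also explain why extra cysteine releases nothing.

1. Scan GSNO alone, add selenite and cysteine, then scan from 300 to 650 nm every 30 seconds for 30 minutes. Loss of the 334 nm band followed by a broad rise confirms interference. Take the drop to the minimum as a lower bound on decomposition, or try 1 to 3 µM selenite for a cleaner trace. Subtracting A500 won't fix it. Cysteine and selenite without GSNO will reveal the background, but may not match it well enough to subtract.
2. If the band persists, test for dead catalyst by adding fresh selenite once the electrode trace falls. Renewed NO means nitrosothiol remains, so try smaller, repeated selenite additions, keeping cysteine in excess. In a parallel run, add fresh GSNO instead. A second full burst suggests the substrate had simply run out.
3. Consider slow release that the electrode misses. It measures NO concentration, so oxygen and escape to air can hide continued production. Recalibrate and repeat in a sealed chamber with deoxygenated buffer.

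Match conditions in the cuvette and electrode chamber. If the readings still disagree, measure the remaining nitrosothiol in a chamber sample with a Saville assay.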